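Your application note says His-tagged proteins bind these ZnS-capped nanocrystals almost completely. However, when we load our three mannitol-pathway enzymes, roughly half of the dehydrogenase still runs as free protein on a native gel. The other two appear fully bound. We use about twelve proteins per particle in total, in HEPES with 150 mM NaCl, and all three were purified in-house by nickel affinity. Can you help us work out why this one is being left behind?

The likeliest explanation is that the dehydrogenase is losing the competition for space. Twelve proteins can fill a small nanocrystal, particularly if they are large or oligomeric, and the slowest binder gets left out. Near-complete binding depends on having both spare surface and an accessible tag.

The quickest test is to load the dehydrogenase alone at two, four and eight proteins per particle, with a protein-only lane alongside. If it binds completely at its usual share, crowding is the cause. Double the particles to give about six proteins each. Check that the other two still bind, and that you have counted oligomers consistently when calculating the ratio.

If about half stays free even at the lowest loading, part of the preparation probably lacks a usable tag, through proteolysis or burial. Pass some over fresh nickel resin in imidazole-free buffer, and examine the flow-through by SDS-PAGE and an anti-His blot, since losing a tag may barely shift the band. Dehydrogenase without a His signal indicates clipping, so keep the fraction that rebinds and use protease inhibitors in future preparations. If the tag is intact, it may be too recessed to reach the particle surface, even though it reaches the resin. A longer linker or a tag on the other terminus is the usual remedy.

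The third possibility is carryover from that particular stock. Imidazole from the elution competes for the surface, and EDTA or thiols can also interfere. Your HEPES and salt are fine, so desalt a portion into that buffer and include it on the same gel. Improved binding in that lane would settle it.

For your next assembly, I'd combine the easy fixes: desalt all three enzymes and use six proteins per particle. Add them in pathway order, ten minutes apart, with a third of the particles before each so that all meet fresh surface, then allow two hours at 4 °C. A 30-minute head start for the dehydrogenase could also help it bind, but when oligomeric enzymes cross-link the particles, loading a downstream one first may cost flux. That varies between systems, so compare mannitol rates as well as gels. Should some remain free, remove it by size exclusion and measure the activity retained on the particles.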